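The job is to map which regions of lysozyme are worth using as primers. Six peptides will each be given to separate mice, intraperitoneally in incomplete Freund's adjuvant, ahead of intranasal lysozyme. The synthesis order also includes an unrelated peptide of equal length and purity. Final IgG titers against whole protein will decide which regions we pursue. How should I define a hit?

I could score all six against the unrelated peptide, but then every verdict would hang on one reference that is itself an intervention. Any shift in a shared reference enters all the comparisons at once, so the error looks like reassuring agreement.

If our seventh peptide lowered titers, six inactive regions could all become hits. That is a real possibility: an unrelated peptide can weaken the later antibody response about threefold, even with no homology and no sign of immunogenicity after priming. Why, and how commonly, remain uncertain, so I can't simply subtract an allowance.

The screen needs an adjuvant-only group to show whether the candidates went up or the reference went down. I'll run it alongside the rest, with identical lysozyme dosing. For numbers, I'll start from 16s²/d² per group, with s the standard deviation of log10 titers and d the log difference sought, and increase that for the many comparisons. A hit will be a peptide whose Tukey intervals place it above both adjuvant alone and the unrelated peptide.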